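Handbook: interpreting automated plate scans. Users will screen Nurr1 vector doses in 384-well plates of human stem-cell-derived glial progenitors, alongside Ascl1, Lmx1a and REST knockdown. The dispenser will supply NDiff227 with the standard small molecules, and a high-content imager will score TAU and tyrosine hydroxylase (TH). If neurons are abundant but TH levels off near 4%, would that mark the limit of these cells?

1. Do not call this the cells' limit, because that medium normally leaves only a few percent of neurons TH-positive.
2. Repeat with a day-3 switch to Neurobasal plus vitamin A-free B27, omitting CHIR99021, SMAD inhibitors and valproate. Both the base and the omission contribute to a roughly tenfold or greater gain.
3. Retain doxycycline, GDNF, NT3, LM22A4 and dibutyryl-cAMP, since the gain belongs to the complete recipe.
4. Scan beside standard-medium wells on day 14, scoring TH because neuron totals will be similar. Choose the dose from the cocktail-free wells.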